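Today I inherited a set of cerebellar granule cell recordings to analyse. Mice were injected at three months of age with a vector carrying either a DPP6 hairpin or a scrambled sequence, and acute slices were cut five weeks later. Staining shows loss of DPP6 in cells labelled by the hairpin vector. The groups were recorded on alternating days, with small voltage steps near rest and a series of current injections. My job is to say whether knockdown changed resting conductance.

My first question is whether these cells were old enough to show the effect. In dissociated mouse cultures, granule neurons are still changing at 8–10 days, and DPP6 knockdown does much more to conductance after about two weeks. With recordings that young, I would want a repeat on days 14–18, because a matched control cannot reveal a difference that has not formed.

These mice were adults before they were even injected. Their granule cells had long since matured, and the slices were recorded fresh, so a schedule counted from plating has no bearing here. The staining also shows that the hairpin had time to act. I don't need an age series or a longer wait.

I'll analyse the files as planned. After applying the same recording quality criteria to both groups, I'll calculate G = ΔI/ΔV for each cell and compare the groups with the mouse as the independent unit. I'll report capacitance, resting potential and threshold current alongside it. Whether the difference is large or small, I can report it with its confidence interval as the result for mature cells.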